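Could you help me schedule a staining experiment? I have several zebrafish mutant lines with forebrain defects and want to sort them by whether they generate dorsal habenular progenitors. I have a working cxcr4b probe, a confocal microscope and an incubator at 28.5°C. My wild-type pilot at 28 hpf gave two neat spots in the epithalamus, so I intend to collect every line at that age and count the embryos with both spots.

Two neighbouring populations express cxcr4b here, and pineal projection neurons do so before the habenulae become conspicuous. Your spots are probably those neurons, since habenular signal at 28 hpf amounts to a few left-sided cells at most. A line lacking progenitors entirely could pass your test.

Move collection to about 36 hpf, allowing longer for delayed lines. Interpret a negative only if essentially every stage-matched sibling is positive.

Add HuC/D antibody and a nuclear dye to the fluorescent in situ, and take optical sections from above. Draw the pineal boundary from anatomy, because HuC/D labels neurons in both structures, then record each flanking habenula separately.

Grow part of each clutch to 48 hpf for brn3a, which marks post-mitotic habenular neurons, and leave the adjacent tectum out of that score. Retinal cxcr4b and tectal brn3a will show that your probes worked.

Sort lines missing both habenular markers as likely early progenitor defects, and those with normal cxcr4b but reduced brn3a as likely later defects. Separating failed specification from delay or death will take further experiments.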